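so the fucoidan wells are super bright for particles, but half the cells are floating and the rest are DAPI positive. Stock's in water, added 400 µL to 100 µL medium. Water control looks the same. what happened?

You almost certainly killed the cells by osmotic shock. Adding 400 µL of water to 100 µL of medium drops it to a fifth of normal osmolarity, about 60 mOsm/kg, so cells swell, rupture and detach. The water control looking the same points to the vehicle. The brightness is most likely particles entering or sticking to dead cells, so these wells can't tell you anything about uptake.

Repeat with fresh cells and a few changes:

- Make a stronger stock, say 10 mg/mL in PBS, and filter sterilise it. For a typical final concentration of 100 µg/mL, that's just 5 µL per 500 µL well.
- Premix it in warm medium, keep any added water below about 5%, and match the vehicle volume in the controls.
- If the dilute stock is all you have, mix nine parts with one part 10× PBS first. Give controls the same amount of PBS, since you'll still be diluting nutrients and serum.
- Preincubate for 30 minutes, leave the fucoidan in with the particles, and measure only DAPI-negative cells, staining without fixation.

Recheck the dilution calculation too, since needing 400 µL could mean a units slip. Next time, look at the cells just before adding particles: they should be attached and look like the untreated wells.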